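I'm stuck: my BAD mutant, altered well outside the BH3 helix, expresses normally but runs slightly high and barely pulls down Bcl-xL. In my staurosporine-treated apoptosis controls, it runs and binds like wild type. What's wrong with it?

Your mutant is probably hyperphosphorylated, which even a distant substitution can cause. Phosphorylation slows BAD on gels, recruits 14-3-3 and blocks Bcl-xL binding, and staurosporine, a broad kinase inhibitor, would reverse all three.

1. Treat lysate, prepared without phosphatase inhibitors, with lambda phosphatase for 30 minutes at 30°C, alongside an inhibitor-containing control. The shift should collapse and binding should return.
2. Blot for phospho-Ser112, Ser136 and Ser155 (human Ser75, Ser99 and Ser118), then change any elevated site to alanine to test for rescue. Compare with the phosphosite mutant alone, since removing inhibition can itself increase binding. Equal binding means your original residue is not an essential contact.
3. If those look normal, check whether your mutation created a phosphosite or kinase motif, and try another substitution.

If phosphatase changes nothing, repeat the staurosporine treatment with Z-VAD-FMK to see whether recovery depends on caspases. For routine pull-downs, keep phosphatase inhibitors in to preserve the difference.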